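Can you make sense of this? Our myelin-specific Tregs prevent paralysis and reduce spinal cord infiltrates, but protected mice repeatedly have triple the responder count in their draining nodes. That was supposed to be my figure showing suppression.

The likeliest explanation is that your Tregs keep responders in the draining node. In controls, activated cells leave for the spinal cord, so a fuller node is quite compatible with protection, and even with reduced division. Tregs may also be blocking pathogenic differentiation while allowing expansion. A third contributor is that sick controls often have shrunken lymphoid organs from stress, so check total node cellularity in your existing data.

Next time, count responders in node, blood, spleen and perfused cord from the same mice, on consecutive days before onset (start with days 3, 4 and 5) and once at peak disease. More in the node with fewer in blood, spleen and cord, especially before controls become ill, supports retention. Add a dye readout on each early day, since retained divided cells can make a single node harvest look more proliferative with Tregs. Less dilution with lower counts across sites and unchanged Annexin V staining supports suppressed division.

Stain responders for GM-CSF, IL-17, IFN-gamma and Foxp3 to test for altered differentiation. Make sure your congenic gate excludes the transferred Tregs, which could otherwise inflate the count. If you need direct evidence of reduced exit, block node entry with anti-CD62L and compare responder loss over the next day, using EdU to account for proliferation.

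Keep the figure, with node and cord counts beside the clinical scores. It shows that protection comes with responder accumulation in the node and reduced CNS infiltration.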